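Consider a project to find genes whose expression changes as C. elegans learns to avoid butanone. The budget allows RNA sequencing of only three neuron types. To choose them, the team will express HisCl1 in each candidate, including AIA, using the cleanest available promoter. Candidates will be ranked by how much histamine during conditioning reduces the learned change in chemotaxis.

Decide AIA's place on the shortlist by subtracting it from a broadly silenced set of neurons. Lines confined to AIA can show no learning deficit, so the proposed ranking could discard a contributing cell before any RNA is collected. Use gcy-28d::HisCl1, which leaves little learning after histamine treatment, and deplete the channel in AIA with sense and antisense transcripts from the long ins-1 promoter. Train the parent and depleted strains together on histamine. If depletion brings learning back, keep AIA among the cells worth sequencing.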